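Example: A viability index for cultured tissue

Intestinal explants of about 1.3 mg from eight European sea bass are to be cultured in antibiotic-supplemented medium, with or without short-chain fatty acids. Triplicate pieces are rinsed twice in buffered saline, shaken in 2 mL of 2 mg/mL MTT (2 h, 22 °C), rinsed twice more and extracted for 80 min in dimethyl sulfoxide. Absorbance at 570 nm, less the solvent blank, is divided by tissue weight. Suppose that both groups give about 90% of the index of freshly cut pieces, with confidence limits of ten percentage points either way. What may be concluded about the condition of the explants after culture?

MTT reduction depends mainly on cellular enzymes and a continuing supply of NADH and NADPH. The first question is whether dead tissue could produce comparable colour, since thiols and ascorbate can also reduce MTT and a solvent blank does not correct for them. However, dead pieces of only 1.3 mg would lose these small molecules and their cofactors into the medium and rinses, and residual chemical reduction over two hours at 22 °C should be slight. Dead tissue would have to be nearly as active as fresh tissue to explain the result. Even a generous background of 20% of the fresh signal would only change 90% to about 88%.

Gut bacteria can also reduce MTT. To conceal substantial tissue death, they would have to supply much of the signal, to a similar extent in both groups, despite antibiotics and rinsing. That is unlikely without evident overgrowth.

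The index also averages over the whole piece. Shed cells remove both activity and weight if pieces are weighed after culture, so some loss of surface epithelium could go unnoticed. This limits claims about mucosal structure, which would need histology, but does not undermine the measurement of the tissue present.

The explants can therefore be regarded as largely viable and metabolically active after culture, retaining about 90% of fresh reducing activity per milligram, with limits of about 80 to 100%. This is compatible with no loss or a modest one, although it is not a literal count of living cells. Short-chain fatty acids caused no detectable benefit or harm by this measure, with small differences remaining possible.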